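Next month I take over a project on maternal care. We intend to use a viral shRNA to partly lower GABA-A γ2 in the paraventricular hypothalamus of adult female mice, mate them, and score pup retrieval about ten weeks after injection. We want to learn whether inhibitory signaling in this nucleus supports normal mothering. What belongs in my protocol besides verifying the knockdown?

I need evidence that the neurons are still there. Full γ2 deletion in this nucleus in adult mice brings apoptosis by eight weeks and tissue loss by twelve. Partial knockdown in females is not proven safe, and lower γ2 alone would not distinguish weaker inhibition from missing cells. My starting point is to compare cleaved caspase-3 and Nissl neuron counts with scrambled-shRNA controls, both when verifying knockdown and after retrieval testing. Counts catch deaths that a late stain misses. I will claim a signaling effect only if both measures match controls.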